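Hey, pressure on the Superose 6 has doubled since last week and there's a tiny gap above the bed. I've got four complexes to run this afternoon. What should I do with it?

Hold the complexes for now, as you probably have a clogged top filter and a slightly compressed bed. First run with the column bypassed. If pressure stays high, replace the inline filter or blocked tubing.

Otherwise, change the top filter if you can, then wash at 0.1 to 0.2 mL/min (for a 10/300) with one column volume each of water, 0.5 M NaOH, and water, followed by at least two of buffer. Stay below the pressure limit. Lower the adapter to just touch the bed and run a standard. Persistent high pressure or distorted peaks probably mean replacement.

That cleaning will run overnight, so borrow a column today. A Superdex 200 will remove free Fab, though large complexes elute near the void. Otherwise, keep them at 4 °C until tomorrow, and spin for ten minutes before injecting.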